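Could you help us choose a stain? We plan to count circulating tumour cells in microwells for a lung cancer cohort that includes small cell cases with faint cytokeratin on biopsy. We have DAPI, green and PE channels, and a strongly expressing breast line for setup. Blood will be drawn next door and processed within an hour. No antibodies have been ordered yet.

Decay in transit is the common concern, but your one-hour turnaround makes it a small one.

The gap between your setup material and your real targets is more serious. An assay adjusted to abundant signal tends to report modest signal as absent. In yeast, for instance, a dye test that readily detects fully restored wall chitin can score partly restored cells as unchanged.

Your breast line would make a one-step stain look excellent, while the faint small cell cases could seem almost free of tumour cells. Direct conjugates can miss nine of every ten such cells, even when pooled to cover most isoforms.

Order unlabelled mouse IgG1 clones CK3-6H5, AE1 and AE3. After fixing and permeabilising, apply them at 5 µg/mL for 30 minutes with Fc block. Wash three times, then incubate for 20 minutes with Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, DAPI and CD45-PE clone 5B1, an IgG2a. Avoid HI30 and J33, which the secondary would bind. Set thresholds using a dim lung line and unspiked donor blood.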